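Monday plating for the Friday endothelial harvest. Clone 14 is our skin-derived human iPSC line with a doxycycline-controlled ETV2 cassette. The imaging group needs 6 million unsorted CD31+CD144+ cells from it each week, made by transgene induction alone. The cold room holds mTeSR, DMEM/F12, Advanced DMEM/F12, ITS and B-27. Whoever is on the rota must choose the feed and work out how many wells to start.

1. On Monday, seed 2 million single cells per well on six-well Matrigel plates in mTeSR with 10 µM Y-27632. Heavy seeding allows for later losses.
2. On Tuesday, verify near confluence and rinse to remove the insulin-containing mTeSR.
3. Add plain DMEM/F12 with only 1 µg/mL doxycycline. Advanced DMEM/F12 looks interchangeable but can leave about two thirds of cells unconverted. It contains insulin, as do ITS and standard B-27, and insulin lowers purity.
4. Repeat that feed on Wednesday and Thursday to sustain ETV2 expression.
5. On Friday, at 72 hours, collect with Accutase and stain. Expect above 95% double-positive cells. If purity falls short, check the bottle and Tuesday's confluence first.
6. Calculate yield as viable harvest × double-positive fraction ÷ cells seeded, because you will recover less than you plated. If yield were 0.5, the order would need six wells.

Performance varies by clone and is documented for few. Set limits only after three independent runs at 1, 2 and 3 million cells per well.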